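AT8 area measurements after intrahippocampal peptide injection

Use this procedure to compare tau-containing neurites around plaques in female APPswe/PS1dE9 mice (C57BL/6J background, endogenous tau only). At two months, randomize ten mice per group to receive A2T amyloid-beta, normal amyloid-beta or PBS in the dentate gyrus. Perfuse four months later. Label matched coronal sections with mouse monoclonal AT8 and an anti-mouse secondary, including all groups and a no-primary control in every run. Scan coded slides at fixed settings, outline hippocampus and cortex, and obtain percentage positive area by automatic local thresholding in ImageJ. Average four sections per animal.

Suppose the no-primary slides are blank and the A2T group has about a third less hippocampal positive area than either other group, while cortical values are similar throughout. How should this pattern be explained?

My first thought is that an anti-mouse secondary on mouse brain can bind endogenous IgG, particularly around plaques or an old needle track. If the injections changed IgG deposition, that could imitate a change in tau. But it would have to supply a substantial share of the positive area, and the no-primary slides are blank, so I can dismiss it.

Next I wonder about local thresholding, which can count background texture when real staining is sparse. These mice have only endogenous tau, so at six months I expect modest AT8 labelling in dystrophic neurites around plaques, without true tangles. Still, an artefact would have to shift the area by a third in one group's hippocampi while sparing its cortex. With groups stained together, coded slides and fixed settings, that seems unlikely, and overlaying a few masks on the images would confirm that they follow neurites. Injection damage is no better an explanation, since all groups were injected.

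I also have to consider what percentage area combines. It falls if there are fewer plaques to surround, or if each plaque has fewer AT8-positive neurites. Either could account for the whole difference, but both would be real reductions in phospho-tau pathology, so this limits only what I can say about mechanism.

I would explain the pattern as a real, regional reduction in AT8-positive neuritic pathology caused by the A2T peptide. It is lower than PBS as well as normal peptide, so the difference is not merely normal peptide making things worse, and the unchanged cortex fits an effect concentrated near the injection site. I would report about a third less hippocampal phospho-tau-positive area, and use an amyloid co-stain to learn whether that reflects fewer plaques or less tau pathology per plaque.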